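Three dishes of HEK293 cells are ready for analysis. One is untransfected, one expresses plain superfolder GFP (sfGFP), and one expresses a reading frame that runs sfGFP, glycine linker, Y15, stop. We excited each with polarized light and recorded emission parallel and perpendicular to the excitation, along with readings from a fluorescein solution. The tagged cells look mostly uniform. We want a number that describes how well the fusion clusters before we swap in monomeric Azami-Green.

The number follows from how neighbors depolarize light, but here it may mainly reflect the layout, because Y15 can assemble poorly directly before the stop.

1. Each channel records fluorophore emission plus cellular background. Subtract the untransfected signal separately from each to obtain the parallel intensity I∥ and perpendicular intensity I⊥.

2. The channels differ in sensitivity. Free fluorescein tumbles fast enough to emit almost unpolarized light, so its blank-corrected parallel-to-perpendicular ratio gives the correction G.

3. Emission has one parallel and two equivalent perpendicular components. The polarized excess divided by the total is therefore the anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥).

4. Isolated sfGFP barely rotates before emitting and has a high value, r₀. In clusters, a fraction f of photons emerges after transfer between neighbors, largely depolarized. Hence r ≈ r₀(1 − f). Expect a working sfGFP fusion to give about half the untagged value.

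5. A value near r₀ therefore implies few close neighbors, but does not show that Y15 cannot cluster this cargo. Check expression, then make the change that matters most: rebuild as start, Y15, short glycine linker, sfGFP, stop. If the tag must follow the cargo, use sfGFP, linker, Y15, HA, stop.

6. This placement rule cannot be derived, since its mechanism is unknown and its support is slim. Measure both layouts against the original at matched expression, and include a tag with a central proline as a negative control.

7. Transfer acts over nanometers, far below optical resolution, so low r need not come with puncta. Those probably arise when cargo oligomers cross-link fibrils. Weakly dimeric sfGFP can do this, but monomeric Azami-Green may stay diffuse while its r falls. Add a tagged tetramer if you need granules after the swap.

8. Large assemblies sediment, so confirm by pelleting lysates. Expect somewhat over half of a working sfGFP fusion in the pellet, with controls mostly soluble.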